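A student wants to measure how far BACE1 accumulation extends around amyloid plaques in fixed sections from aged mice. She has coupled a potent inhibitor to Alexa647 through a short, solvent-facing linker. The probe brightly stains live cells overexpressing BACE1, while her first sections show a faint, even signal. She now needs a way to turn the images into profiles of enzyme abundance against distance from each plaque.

Most people would first lengthen the exposure and average the intensity in rings around each plaque. That measures BACE1 only if the probe binds it in these sections.

**Question 1. Why are the bright live cells insufficient evidence?**

The dye is roughly the inhibitor's size and forms part of the ligand, wherever the linker points. An Alexa647 conjugate can be around a hundred times weaker than a rhodamine version. Abundant, unfixed enzyme may still stain while fixed or endogenous enzyme does not. Crosslinking might further hinder binding, although that explanation is unproven. Her flat profile could simply describe background.

**Question 2. Which probe should she make, and how should she assess it?**

She should start with Alexa488, despite the tissue's autofluorescence. Alexa568 is a second option, though contrast may be poorer. This ranking has a narrow basis, so she should measure the parent and both her conjugates in one activity assay, including probe-only wells. She should confirm binding by looking for slower diffusion in fluorescence correlation spectroscopy after adding enzyme.

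Occupancy is c/(c + Kd), with c the free probe concentration. At 200 nM, hypothetical Kd values of 4 and 400 nM give 98% and 33% before washing. IC50 only approximates Kd.

**Question 3. What must happen before she draws the rings?**

She should test her actual fixed sections, borrowing the starting conditions for cells: 100 to 300 nM for 15 minutes at room temperature and pH 7.4. She then washes, images and titrates for contrast. Fixed and unfixed cells should run alongside, and if only unfixed samples stain, she should try labeling before fixation. Signal must vanish in knockout tissue and after preincubation with about 2 µM unlabeled inhibitor. She can then measure her rings, subtracting background at matching distances in blocked sections.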